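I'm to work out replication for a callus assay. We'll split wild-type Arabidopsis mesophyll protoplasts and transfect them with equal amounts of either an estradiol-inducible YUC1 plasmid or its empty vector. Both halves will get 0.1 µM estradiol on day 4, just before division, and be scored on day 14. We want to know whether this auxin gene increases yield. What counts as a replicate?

An inducible construct makes me wonder about the baseline, because switches seldom close completely and a sensitive response can magnify what escapes. A stable YUC1 line can make extra callus without estradiol, so using it as its own control can hide the benefit.

That requires the control cells to contain the transgene, however. Ours receive empty vector and have no added YUC1 to leak. Any early expression in the other half belongs to the effect we're measuring, and both halves see the same estradiol.

The ordinary paired design will do. I'll schedule three independent isolations, plate both halves at equal density, and calculate calli per protoplast plated. After averaging subsamples within wells, I'll compare YUC1 with empty vector, taking each isolation as one paired replicate.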